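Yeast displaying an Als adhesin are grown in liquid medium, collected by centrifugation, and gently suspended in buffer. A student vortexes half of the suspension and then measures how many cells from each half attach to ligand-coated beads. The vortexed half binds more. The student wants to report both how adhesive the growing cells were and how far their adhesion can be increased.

Taken at face value, these data probably overstate adhesion in culture and understate how far it can rise.

**1. Why is the unvortexed half an unreliable baseline?**

Als adhesins are activated by force, and a single round of pelleting and resuspension can add half or more to initial binding. A further response to vortexing shows only that activation was incomplete.

**2. How should the student obtain both quantities?**

Grow cells in buffered medium and assay them directly, without centrifuging. Pipette slowly and fix bead shaking at about 170 rpm for at most ten minutes. This gives the baseline, U. In the same medium, measure spun and resuspended cells (S) and cells additionally vortexed for one minute at 2,500 rpm (V), using triplicates from at least two cultures. Total inducibility is V/U, while S/U measures the handling artifact.

**3. Would slower spinning or a rest make washing acceptable?**

Neither is established. Rehearse any necessary exchange with the culture's own medium, and adopt it only if binding matches U within the required precision.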